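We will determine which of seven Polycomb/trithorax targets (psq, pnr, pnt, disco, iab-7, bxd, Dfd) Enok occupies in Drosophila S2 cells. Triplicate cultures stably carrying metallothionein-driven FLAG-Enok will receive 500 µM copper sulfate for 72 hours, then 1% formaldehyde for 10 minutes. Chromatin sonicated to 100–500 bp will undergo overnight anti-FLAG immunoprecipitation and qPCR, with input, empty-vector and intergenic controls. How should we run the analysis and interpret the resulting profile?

Following Enok from the cell to the Ct value, the first place it can stray is during induction. Three days of copper may produce more Enok than its partners, such as Br140, can accommodate. The surplus may be degraded, remain soluble or contact open chromatin. Soluble protein mainly competes for antibody, whereas stray contacts could add weak peaks. This matters most for marginal signals at active promoters, so check expression by western blot and give the empty-vector cells identical copper treatment.

Formaldehyde then captures only some of the bound Enok, particularly where it contacts DNA through other proteins. Ten minutes at 1% is a reasonable condition for a nucleosome-binding complex, and incomplete capture should mostly reduce yield, although it makes negatives less conclusive.

During sonication and clearing, compact Polycomb chromatin at iab-7, bxd and Dfd could be preferentially left in the pellet. To erase a real signal, the bound copies would have to be lost far more than unbound copies of the same locus. That is unlikely with thorough shearing, and taking input from the same cleared lysate corrects for overall locus recovery. Later washing and purification losses should be broadly shared among loci.

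I would go ahead as planned. Use amplicons of roughly 70–120 bp with verified efficiencies. For each culture, calculate percent input as 100 × input fraction × 2^(Ct input − Ct IP), with the fraction expressed relative to the chromatin used in the IP. Call a locus occupied when it reproducibly exceeds both its empty-vector value and the intergenic region, treating enrichment below roughly twofold cautiously. The profile will show which tested sites induced FLAG-Enok associates with. Signal at silent Hox elements is compatible with a trithorax-group protein, while a negative means no detectable binding at that amplicon. Small differences between loci should not be read as differences in affinity or regulation.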